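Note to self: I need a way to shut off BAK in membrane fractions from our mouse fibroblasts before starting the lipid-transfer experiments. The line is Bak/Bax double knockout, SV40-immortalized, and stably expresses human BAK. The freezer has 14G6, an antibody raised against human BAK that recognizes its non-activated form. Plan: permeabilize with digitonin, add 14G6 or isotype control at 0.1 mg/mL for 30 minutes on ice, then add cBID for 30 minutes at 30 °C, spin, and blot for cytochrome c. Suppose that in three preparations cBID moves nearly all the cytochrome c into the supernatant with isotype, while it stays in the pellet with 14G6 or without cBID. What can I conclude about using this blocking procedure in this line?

Start with what these membranes contain. The fibroblasts lack mouse BAK and BAX, so the human BAK you supplied is the expected route from cBID to cytochrome c release. An antibody raised against human BAK needs the human protein, and one that recognizes the resting form needs to arrive before activation. Your line and your order of addition meet both requirements. The mouse background is therefore no obstacle, and there is no BAX to bypass the block.

Could the preparation be misleading you? Too much digitonin can damage mitochondria, and overexpressed BAK can activate spontaneously, but either would release cytochrome c without cBID. Yours stays in the pellet. SV40 immortalization alters upstream death signalling, yet adding cBID directly bypasses that, and nearly complete release with isotype shows that the machinery works.

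Now consider the antibody. Recognizing resting BAK would not by itself guarantee inhibition, since binding could do nothing or even trigger activation. Your experiment tests exactly that point. The same concentration of control antibody gives no protection, which argues against a general immunoglobulin effect. Binding on ice might have been lost on warming, but protection survives thirty minutes at 30 °C in three preparations.

What remains is the meaning of shutting BAK off. You have measured its ability to permeabilize the outer membrane. The protein is still present, and cBID may still interact with lipids, so any transfer that persists is independent of BAK pores without necessarily being independent of BAK itself.

Given those results, I would conclude with high confidence that the procedure blocks cBID-driven, BAK-mediated permeabilization in this line under the conditions tested, and I would go ahead and use it. Keep 14G6 at the same concentration throughout the lipid-transfer incubation, since washing or dilution could let it dissociate. In the first run, blot an endpoint aliquot for cytochrome c to confirm that the block holds in that buffer for that long.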